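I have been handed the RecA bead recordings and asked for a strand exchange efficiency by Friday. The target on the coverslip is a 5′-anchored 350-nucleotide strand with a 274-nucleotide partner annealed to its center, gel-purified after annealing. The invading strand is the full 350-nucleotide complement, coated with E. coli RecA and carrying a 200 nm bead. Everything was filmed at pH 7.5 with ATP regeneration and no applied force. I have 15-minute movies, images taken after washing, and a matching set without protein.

Before I count anything, could this target react properly? Short duplexes with blunt ends hardly exchange at pH 7.5 in this assay, so with one of those I would mostly be measuring background. But 350 minus 274 is 76, and the partner is centered, which leaves 38 unpaired nucleotides at each end, all complementary to the invader. That is already what the reaction needs. I have no reason to rebuild the DNA or lower the pH, so I will score the movies as usual.

Every bead that lingers for more than 200 ms counts as an encounter. I will divide the number of tethers that survive washing by the number of encounters, then do the same for the protein-free set. I expect something like 10–20% with RecA and a few percent at most without it.

I will label the result as efficiency per encounter, since it does not tell me what fraction of targets reacted. If anyone wants a product count too, I will include only tethers whose Brownian motion matches a full-duplex standard.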